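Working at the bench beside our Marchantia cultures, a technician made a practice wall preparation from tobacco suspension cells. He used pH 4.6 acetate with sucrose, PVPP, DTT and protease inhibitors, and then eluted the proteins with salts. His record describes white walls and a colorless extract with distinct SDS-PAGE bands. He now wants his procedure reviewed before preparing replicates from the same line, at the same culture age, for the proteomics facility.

The procedure can go forward unchanged. The question for any acidic wall preparation is whether the material darkens once broken. Mature Marchantia does, even with DTT, as phenolics oxidize into products that can bind proteins and survive gel filtration. A total phenolics measurement does not reveal that tendency. The remedy there is to have 10 mM TCEP, an acid-tolerant reducing agent, together with 20 mM DTT and PVPP in the buffer from the start.

His walls stayed white and his extract had no color. These cells already extract cleanly, so another reductant has no problem to solve. He should make the replicates as follows.

1. Chill 5 mM sodium acetate containing 0.4 M sucrose and his usual PVPP, conventionally 1%. Add his normal DTT and protease inhibitors just before use, and confirm pH 4.6.
2. Rinse the cells and disrupt them at 4°C in plenty of buffer, keeping the settings from the practice run.
3. Spin for 15 minutes at 30,000 g and retain the pellet. Repeat in acetate with 0.6 M sucrose, followed by acetate with 1 M sucrose.
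4. Transfer the walls to 25 µm mesh and flush them generously with acetate. Powder them under liquid nitrogen and freeze-dry them.
5. Elute proteins with two rounds of 0.2 M calcium chloride and two rounds of 2 M lithium chloride, both made in acetate. Combine and desalt the eluates.
6. Measure the protein and verify that the banding pattern agrees across replicates.

He can size each harvest from his practice yield and the amount the facility requests. His report should describe the result as the salt-extractable wall proteome, since covalently anchored proteins will remain in the residue.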